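Timing the loss of fluorescent cargo from the Golgi is supposed to reveal which sorting factors export requires. When sorting fails, though, tubules pulled along microtubules carry the cargo away regardless. An important factor can seem optional until this outlet is closed.

Imaging axonal calcium is supposed to reveal whether neurons fire. After days of expressing a bacterial sodium channel, fly memory neurons can give normal signals while nearly spikeless, probably because slower voltage changes let calcium in. Neither readout distinguishes the intended process from its replacement.

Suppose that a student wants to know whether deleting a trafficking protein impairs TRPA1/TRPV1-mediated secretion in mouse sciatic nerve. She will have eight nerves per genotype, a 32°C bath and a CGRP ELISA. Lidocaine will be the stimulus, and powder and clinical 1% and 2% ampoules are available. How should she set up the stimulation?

She will be inferring the health of a pathway from its product, which works only while nothing else supplies that product. Her channels correspond to sorting or spiking, and CGRP to the fluorescence. Strong lidocaine provides the replacement: at 30 mM, channel-independent release appears, partly from internal calcium stores, while wild-type release drops. Even nerves lacking both channels then resemble controls, so she would miss a real defect.

She needs neither an extra blocker nor a new readout. At 10 mM, losing either channel removes over 90% of release. The undiluted ampoules, at about 37 and 74 mM, are unsuitable. She should dissolve the hydrochloride monohydrate at 2.89 mg/mL in synthetic interstitial fluid, confirm pH 7.4, apply it once for five minutes and subtract the preceding baseline.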